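Can something fail two tests and still be real? Take Legionella pneumophila in water. It is supposed to need cysteine and to clump antibody-coated beads. Yet some isolates, for reasons unknown, do neither, and it takes PCR or mass spectrometry to recognise them.

Or take antibodies against the motif that the kinase Akt phosphorylates. They bind imperfect matches too. Count only the perfect match on your protein, and you may mutate it and find the band still there. In both cases, the checklist is narrower than the thing it describes.

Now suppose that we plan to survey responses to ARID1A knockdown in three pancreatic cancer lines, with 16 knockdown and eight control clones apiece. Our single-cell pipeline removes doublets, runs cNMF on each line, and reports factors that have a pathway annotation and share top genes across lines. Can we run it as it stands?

I would hold off. Annotation is our motif, gene overlap is our second confirmation, and like those bacterial tests, they can fail together. Knockdown can yield a factor with no pathway, weak coexpression and different genes in different lines, probably because individual cells switch on different normally silent genes. We would discard it each time and report too little heterogeneity.

That factor may be measuring how much cells differ, so examine it before the filter does. Take its top 20 genes and ask how similar its highest-usage cells are. Ask whether clones that use it more are more dispersed. Then permute every gene independently, refit 30 times at the same rank, and compare. If similarity is unusually low, the dispersion correlation unusually high, depth is excluded and ATAC entropy agrees, call it a variability axis. Count another line as replicating when it shows those properties, whichever genes contribute.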